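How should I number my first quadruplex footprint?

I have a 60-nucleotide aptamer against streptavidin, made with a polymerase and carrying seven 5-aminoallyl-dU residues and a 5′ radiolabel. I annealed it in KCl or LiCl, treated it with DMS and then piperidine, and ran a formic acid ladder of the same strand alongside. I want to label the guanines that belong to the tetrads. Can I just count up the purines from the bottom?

You need to count your aminoallyl-dU residues (X) too. They yield bands with both formic acid and DMS after piperidine, so label the ladder A+G+X and the DMS lanes G+X. Each one you overlook puts subsequent ladder labels one purine too far toward the 3′ end. Start from a recognisable cluster, since the bottom bands may be lost, and tell G from X by sequence. Leave X out when judging potassium protection. This rests on qualitative evidence from one aptamer, so check uncertain bands against the same strand made with ordinary thymine.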